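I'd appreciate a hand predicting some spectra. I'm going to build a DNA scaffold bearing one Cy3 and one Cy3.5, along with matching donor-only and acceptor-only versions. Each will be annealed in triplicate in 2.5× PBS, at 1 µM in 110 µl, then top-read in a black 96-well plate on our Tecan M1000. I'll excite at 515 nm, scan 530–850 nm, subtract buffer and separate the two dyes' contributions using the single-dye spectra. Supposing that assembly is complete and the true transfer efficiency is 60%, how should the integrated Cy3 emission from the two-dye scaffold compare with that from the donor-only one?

Energy transfer at 60% efficiency leaves 40% of the donor's original emission, provided that the two samples otherwise excite, emit and transmit Cy3 light equally. The question is whether anything in the well appreciably breaks that equality.

Cy3.5 is an absorber as well as an acceptor, so it can intercept excitation light and reabsorb Cy3 emission. A volume of 110 µl gives a depth of roughly 0.3 cm. With a peak extinction coefficient of roughly 150,000 per molar per centimetre, 1 µM dye has an absorbance of about 0.05 through the whole well. Top-read emission crosses only about half that depth on average, and much of the Cy3 band lies away from the acceptor's peak. The extra loss should therefore be a few percent of the signal, moving 40% to perhaps 39%. Cy3.5 is also directly excited at 515 nm, but that emission is assigned to the acceptor during spectral separation.

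The DNA does more than position the dyes, because stacking and restricted isomerisation alter Cy3 brightness. This could matter considerably if the reference were free dye or a single strand. Here the matching scaffold supplies the same local sequence and attachment in the same salt, so the effect cancels.

The plate can adsorb labelled DNA, but each well holds 110 pmol, whereas roughly a square centimetre of plastic would probably take up a few picomoles at most. Both constructs should also lose similar amounts, leaving their ratio essentially unchanged.

The separated, integrated Cy3 emission from the two-dye scaffold should therefore be about 40% of the donor-only value, a 2.5-fold decrease, when read at the same gain and focal height. The Cy3 band near 565 to 570 nm should keep essentially the same shape, accompanied by enhanced Cy3.5 emission near 605 to 610 nm.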